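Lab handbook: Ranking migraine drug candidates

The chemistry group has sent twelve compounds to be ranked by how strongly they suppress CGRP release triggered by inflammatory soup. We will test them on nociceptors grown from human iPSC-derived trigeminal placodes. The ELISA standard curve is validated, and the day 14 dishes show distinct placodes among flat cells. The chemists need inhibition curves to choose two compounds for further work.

1. Around day 15, dissociate the entire culture with Accutase, including the flat cells. They appear to sustain peptidergic fate. Picked placodes lose CGRP, leaving the compounds almost nothing to inhibit.
2. Seed 200,000 total cells/cm² on Matrigel in maturation medium with 2 µM forskolin, because this combination limits cell death.
3. Mature to at least day 55, avoiding sorting or antimitotics that could deplete the supporting cells.
4. Before ranking anything, confirm that soup raises release roughly three- to fivefold over vehicle at equal forskolin, since evidence for this preparation is limited.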